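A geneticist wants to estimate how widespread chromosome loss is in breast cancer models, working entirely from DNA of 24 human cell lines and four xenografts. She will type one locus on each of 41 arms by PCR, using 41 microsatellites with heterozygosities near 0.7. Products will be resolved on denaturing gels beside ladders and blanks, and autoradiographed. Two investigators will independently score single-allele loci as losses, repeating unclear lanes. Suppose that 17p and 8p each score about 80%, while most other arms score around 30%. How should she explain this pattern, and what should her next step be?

There is no matched normal DNA, so a single allele may mean either loss or inherited homozygosity. With heterozygosity near 0.7, about 30% of samples will show one allele without losing anything. The 30% on most arms is therefore the expected background and gives no evidence of widespread loss. The 80% on 17p and 8p far exceeds it, implying loss of heterozygosity in roughly (80 − 30)/70, or 70%, of samples, although she cannot say which ones.

She should next type matched normal DNA where obtainable, or otherwise several more markers per arm. Five independent markers would all be homozygous by chance only about 0.2% of the time, so such runs would identify real losses.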